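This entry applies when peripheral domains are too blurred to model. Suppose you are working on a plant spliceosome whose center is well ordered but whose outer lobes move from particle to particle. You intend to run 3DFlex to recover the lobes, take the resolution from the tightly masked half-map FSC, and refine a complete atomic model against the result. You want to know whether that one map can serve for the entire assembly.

The masked FSC cannot settle this alone. In some 3DFlex reconstructions it looks clean while the unmasked curve shows spurious correlation at high resolution, so trusting it risks fitting atoms to unreliable detail. The eIF3 core of the human 48S complex has this problem in the closed state, whereas its open-state map supports refinement of the whole core. A spliceosome will not necessarily follow either example, so examine each reconstruction separately.

1. Run a conventional focused refinement on the same particles to provide a reference.
2. Plot the unmasked and tightly masked half-map FSCs for both jobs, all the way to Nyquist. This is the deciding check. Look for a high-resolution plateau or upturn present only in the unmasked 3DFlex curve, and record where it starts.
3. Inspect the two maps side by side, concentrating on the lobes. Even an affected 3DFlex map can resolve mobile parts far better, and rejecting it outright would waste that improvement.

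If the unmasked curves are clean, simply work with the better density. If the extra correlation belongs to 3DFlex alone, the following steps offer a usable route, although the resulting model may be no better than one refined entirely against 3DFlex.

4. Estimate the local resolution of the lobes. Low-pass filter the 3DFlex map slightly coarser than that value, leaving a generous gap from the suspect range. For lobes near 8 Å and correlation starting around 5 Å, choose about 9 Å.
5. Fit known or predicted structures of the lobes into the filtered map, and build nothing else there.
6. Build the ordered center into the conventional focused map, add the fitted lobes, and refine the complete spliceosome model against that conventional map.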